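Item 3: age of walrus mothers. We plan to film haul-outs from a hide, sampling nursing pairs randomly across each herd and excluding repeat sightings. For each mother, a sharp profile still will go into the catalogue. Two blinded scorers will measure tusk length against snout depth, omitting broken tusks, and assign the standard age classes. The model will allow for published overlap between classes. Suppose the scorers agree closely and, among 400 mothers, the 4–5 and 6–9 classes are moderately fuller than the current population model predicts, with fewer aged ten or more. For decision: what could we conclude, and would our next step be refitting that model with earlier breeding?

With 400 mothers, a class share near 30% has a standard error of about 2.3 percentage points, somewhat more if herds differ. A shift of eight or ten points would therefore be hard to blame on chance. Could the measurement itself push mothers towards younger classes? Both scorers see the same still, so their agreement says nothing about its angle. A tusk tilted out of the image plane appears shortened by the cosine of the tilt, about 9% at 25 degrees, and can remain perfectly sharp. Unless snout depth shrinks equally, a mother just above a boundary could drop a class. An allowance for natural overlap cannot be assumed to cover that.

Geometry does not say how much tilt survives the choice of a good profile. The experimental evidence, though thin, is that acceptable-looking stills can hide enough to put older animals in the middle classes, and that neighbouring frames can reveal it.

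We could conclude only that the mothers score younger than predicted, and I would postpone the refit. Draw 100 mothers at random, search their footage for the frame with the tusk most nearly perpendicular to the line of sight, and rescore blind. If ages move upwards on balance, remeasure all 400 that way. Only an excess that survives would call for a demographic explanation.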